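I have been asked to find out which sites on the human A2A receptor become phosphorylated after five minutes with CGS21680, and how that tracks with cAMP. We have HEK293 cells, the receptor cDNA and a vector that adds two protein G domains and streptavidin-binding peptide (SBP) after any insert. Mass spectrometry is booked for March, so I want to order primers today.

That vector would put about 20 kDa on the cytoplasmic side, where Gs has to dock. A2A's tail looks roomy, but with this cassette attached I should expect to need around twenty times more agonist for a half-maximal cAMP response. Antagonist affinity would look fine, and I would be mapping sites on a poorly signalling receptor.

I will tag the N-terminus instead, which works even though it is short and has no signal peptide. After the Kozak sequence and start codon come both protein G domains, a TEV site, SBP and the complete receptor with its own stop codon. Cleavage then leaves SBP attached for the second capture.

I need about three stable clones, matched to untagged controls by Bmax, since spare receptors can disguise weak coupling. Each gets a full CGS21680 curve. I will proceed if tagged EC50 divided by untagged EC50 is near one, within clonal scatter, and the maxima agree. Passing will not prove that phosphorylation is normal, so I should confirm key sites on untagged receptor.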